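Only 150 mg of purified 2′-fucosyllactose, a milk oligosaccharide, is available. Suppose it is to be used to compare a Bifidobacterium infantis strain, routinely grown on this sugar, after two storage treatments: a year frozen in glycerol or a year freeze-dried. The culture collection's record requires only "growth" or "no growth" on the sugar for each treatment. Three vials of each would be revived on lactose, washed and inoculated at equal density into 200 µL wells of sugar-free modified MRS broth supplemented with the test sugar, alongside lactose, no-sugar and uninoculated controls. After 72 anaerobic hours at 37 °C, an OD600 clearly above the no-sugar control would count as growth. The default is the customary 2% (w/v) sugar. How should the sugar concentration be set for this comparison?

The first concern is whether the customary concentration would exhaust the stock. At 2% (w/v), each 200 µL well takes 4 mg, so one well for each of the six vials takes 24 mg. Even triplicate wells with three uninoculated sugar blanks would take 84 mg, leaving 66 mg for losses in sterilising and pipetting a small volume. Scarcity does not force a reduction.

Once in the well, the sugar has to remain available to the cells. It should be chemically stable for three days at 37 °C, including at the mild acidity of a fermented culture, so spontaneous release of lactose is not a credible source of false growth. At about 41 mM, it also adds little osmotic stress, less than the 2% glucose in ordinary MRS.

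The cells must then import and ferment it. The strain is routinely grown on this sugar, so its starting ability is established. Storage injury or the switch from lactose could delay growth, but prior revival, equal inocula and 72 hours of incubation allow generously for a lag. Washing removes carried-over lactose, and any growth on internal reserves or broth ingredients would also appear in the no-sugar wells. The lactose wells would distinguish a generally failed culture from one unable to use the test sugar.

Most of the fermented carbon will end up as acetate and lactate, and at 2% the acid may halt growth before the sugar is used up. Some fucose might also be released unused. Neither threatens the readout, because the lactose portion alone amounts to about 1.4% sugar, and acid becomes limiting only after substantial growth. A shared plateau could hide differences in rate or yield between the treatments, which would matter if the collection wanted them ranked. Its record asks only whether each grows, and for that purpose a strong endpoint well above background is an advantage. Turbidity from the medium itself is covered by the uninoculated wells.

A lower concentration would thus save material that the comparison does not need, while potentially narrowing the margin over the no-sugar control. I recommend keeping the sugar at 2% (w/v) and running the comparison as proposed.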